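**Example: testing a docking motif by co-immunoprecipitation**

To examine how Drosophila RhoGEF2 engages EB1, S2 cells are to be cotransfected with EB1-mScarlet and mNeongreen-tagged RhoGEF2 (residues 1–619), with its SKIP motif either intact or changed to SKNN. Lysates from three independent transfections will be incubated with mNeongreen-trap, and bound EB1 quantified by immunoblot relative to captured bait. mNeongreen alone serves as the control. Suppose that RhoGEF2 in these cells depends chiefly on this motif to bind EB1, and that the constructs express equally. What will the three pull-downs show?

SKIP is an SxIP motif, whose isoleucine and proline fit into a hydrophobic pocket in EB1's C-terminal domain. Replacing them with asparagines removes that contact. The trap captures each bait through mNeongreen regardless, so differences in recovered EB1 reflect binding.

Might residues 1–619 misrepresent the whole protein by behaving differently at microtubule plus-ends? That would matter if the pull-down relied on plus-end localisation, or if the missing region supplied a major EB1 contact. However, microtubules largely disassemble in cold lysate, and SxIP motifs bind EB1 directly as short, flexible sequences. We have also supposed that this motif is the chief contact, and both fragments have identical boundaries. The truncation therefore leaves the comparison intact.

All three samples should show similar EB1-mScarlet inputs and good bait capture. The intact SKIP fragment will bring down a clear EB1 band, mNeongreen alone will bring down little or none, and the SKNN fragment will give a much lower ratio of EB1 to bait than SKIP, at or near the control background.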